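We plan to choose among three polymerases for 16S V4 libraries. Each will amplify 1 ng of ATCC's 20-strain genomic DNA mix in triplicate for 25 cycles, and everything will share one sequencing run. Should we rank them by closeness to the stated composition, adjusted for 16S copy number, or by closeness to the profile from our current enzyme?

Variation between runs would be the common worry, but you have only one run.

Scoring against a single product's label does make me pause, because a product with its own distortion can reward the wrong method. ATCC's whole-cell version can give over 30% Bacillus against a nominal 6%, even with good extraction kits. The cause is unknown, but the problem concerns DNA recovered from that cell preparation. You are starting with purified genomic DNA, so neither the cell preparation nor your extraction is involved, and errors after extraction are just what such a standard is meant to reveal.

Use the stated composition, since matching your current enzyme would reward its biases. Calculate observed-to-expected ratios and Bray-Curtis dissimilarity by genus, and take the polymerase that is consistently closest.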